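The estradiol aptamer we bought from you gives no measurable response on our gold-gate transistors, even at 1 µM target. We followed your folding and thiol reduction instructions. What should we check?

The likeliest causes are too little aptamer on the gate or too little shape change to detect through the salt, since estradiol is uncharged. Please check these in order:

1. Confirm attachment by ruthenium hexammine chronocoulometry against a mercaptohexanol-only gate. If coverage is low, clean the gold, deposit 1 µM freshly reduced aptamer overnight and remove any DTT beforehand.
2. Step the gate by 10 mV. If the current barely changes, rebias at peak transconductance.
3. Try tenfold diluted binding buffer, keeping magnesium unchanged, with a fresh baseline.
4. Dilute fresh estradiol from ethanol in glass, since it sticks to plastic, and include a matched vehicle control.
5. Retest at 21, 25 and 35 °C, each with its own baseline, watching for either sign. Some aptamers bind silently at certain temperatures, probably because they're already in their binding shape.

If it stays flat, test binding in solution by calorimetry or thermophoresis at your working temperature. Should that fail too, send us the lot number, buffer composition and data so we can investigate the batch.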